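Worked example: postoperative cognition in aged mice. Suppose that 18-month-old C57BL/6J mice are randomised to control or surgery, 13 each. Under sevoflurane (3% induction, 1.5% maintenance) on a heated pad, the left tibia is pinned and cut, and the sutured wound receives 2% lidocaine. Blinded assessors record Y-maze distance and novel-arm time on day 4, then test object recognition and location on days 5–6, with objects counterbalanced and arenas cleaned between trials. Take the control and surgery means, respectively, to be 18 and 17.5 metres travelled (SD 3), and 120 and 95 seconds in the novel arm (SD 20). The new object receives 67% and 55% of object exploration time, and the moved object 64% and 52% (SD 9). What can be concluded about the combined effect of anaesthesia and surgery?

My first question is whether a pinned leg simply keeps the mice from exploring. Distance is down only 3%, with a rough 95% interval of 2.4 metres either side of the 0.5 metre difference, whereas novel-arm time is down 21%. The object scores are also proportions, so slower walking should reduce visits to both counterbalanced objects without erasing a preference. Immobility is a poor explanation.

Next I consider what else the treatments do. Lidocaine and sevoflurane can alter behaviour acutely, but residual numbness or sedation should be long gone by day 4. The heated pad limits hypothermia, and any cleaning odour is shared by both groups. Fracture pain will outlast the lidocaine and could affect attention, but near-normal walking argues against disabling pain, and any contribution would be part of the effect of surgery.

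The novel-arm deficit is 25 seconds, with a rough interval of 9 to 41, and each object deficit is 12 percentage points, roughly 5 to 19. All are about 1.3 standard deviations.

I conclude that anaesthesia plus surgery impaired spatial and recognition memory performance on days 4–6 in these aged mice, without an evident locomotor deficit. The design does not separate the two exposures or establish mechanism or persistence.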